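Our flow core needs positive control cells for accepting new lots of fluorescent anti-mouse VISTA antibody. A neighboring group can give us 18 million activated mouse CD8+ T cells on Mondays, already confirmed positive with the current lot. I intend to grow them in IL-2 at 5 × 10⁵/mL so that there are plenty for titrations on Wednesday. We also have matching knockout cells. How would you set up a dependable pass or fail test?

Build the test around keeping your reference cells positive until Wednesday. Activation is compatible with prolonged VISTA expression, but thinning these cells to less than about 3 × 10⁶/mL makes it disappear from the surface by the next day. Your proposed culture is sixfold below that level and could lead you to reject a perfectly good lot. Kept dense, the cells should remain positive for three days or more.

1. On arrival, count live cells and stain a sample with the current lot as a baseline.
2. Divide the count by 3 × 10⁶ to find the largest permissible volume in mL. Eighteen million cells go into 6 mL, enough for thirty 200 µL wells of a 96-well plate. Handle the knockouts identically.
3. Use the first delivery to establish your own limit, because the evidence for this number comes from one group. Set up wells at 0.5, 1, 2, 3 and 5 × 10⁶/mL and stain on Tuesday and Wednesday. Write the lowest density that sustains both brightness and viability into your procedure.
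4. Crowded blasts consume medium quickly, so check them daily and swap some spent medium for an equal amount containing fresh IL-2. If you need more cells, request a larger delivery.
5. Harvest immediately before the titration and keep the cells cold. Stain equal numbers with serial dilutions of the old and new lots side by side, including a viability dye.
6. At each dilution, calculate the stain index as (wild-type median − knockout median) / (2 × knockout standard deviation).
7. Pass the new lot if it matches the old within your predefined tolerance. If the old lot also fails to separate the genotypes, declare the run invalid and review the culture.

Do not assume this procedure transfers to CD4+ or human cells. The density effect is not established for either, and cultured human T cells may show no detectable VISTA.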